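Give different contenders identical conditions, and you reward the one that is most at home in them. Take two fuels for making protein in yeast extract. After desalting, creatine phosphate beats fructose bisphosphate, but skip the desalting and the order can flip, probably because the second fuel needs small molecules that were being discarded. An unremarkable preparation step has picked the winner. Now let's try a plant problem.

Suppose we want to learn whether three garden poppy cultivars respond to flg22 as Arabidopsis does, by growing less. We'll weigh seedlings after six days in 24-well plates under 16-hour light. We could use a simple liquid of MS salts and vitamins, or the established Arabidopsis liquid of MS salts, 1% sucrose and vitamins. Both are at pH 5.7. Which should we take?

Our species are the fuels, and our medium is the extract. The established recipe gives Arabidopsis home advantage, so we risk declaring that poppy lacks a response it really has.

You couldn't deduce which way sugar acts. That comes from a small body of poppy work: with 1% sucrose, inhibition can disappear, even as Arabidopsis responds beautifully. So take the simple liquid, add 5 µM flg22 or water, and look for roughly 25% inhibition across at least eight seedlings per treatment. And before you blame species or cultivar for any blank, compare both liquids side by side, each with its own mocks, in independent runs.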